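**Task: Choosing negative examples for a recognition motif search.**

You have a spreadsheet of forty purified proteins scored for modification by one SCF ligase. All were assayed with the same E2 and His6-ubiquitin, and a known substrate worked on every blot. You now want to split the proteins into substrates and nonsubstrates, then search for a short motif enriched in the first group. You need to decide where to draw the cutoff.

Scores like these arise when a ligase binds a protein and an E2 transfers the supplied ubiquitin onto it, so they depend on more than recognition. His6 on ubiquitin can sharply reduce modification of a real substrate while the control reacts normally. Any cutoff could therefore put proteins bearing the true motif into your negative set.

1. Keep the ligase-dependent positives, and mark all low scores as unresolved.
2. Reassay the low scorers and a strong substrate with tagged and untagged ubiquitin in parallel, matching concentrations and all other components. Detect with substrate antibodies.
3. Compute 1 − U(t)/U(0), with U taken from the unsaturated band of unmodified protein.
4. Move rescued proteins into the positive set. If rescue is selective, rescore the whole panel by initial ligase-dependent rate using untagged ubiquitin. Similar improvement throughout suggests a general tag or stock problem.
5. Check E2 choice, folding, binding and priming for the remaining negatives, then set the cutoff.

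Nobody has established how common this bias is. Surface charge is an untested predictor, so do not use it to skip retests.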